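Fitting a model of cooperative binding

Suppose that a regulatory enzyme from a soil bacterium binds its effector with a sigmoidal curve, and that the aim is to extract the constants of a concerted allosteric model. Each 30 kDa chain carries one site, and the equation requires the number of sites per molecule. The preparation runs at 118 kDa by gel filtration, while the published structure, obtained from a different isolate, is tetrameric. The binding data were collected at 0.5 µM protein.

First measure the enzyme's mass by a shape-independent method at the concentration and redox state of the binding experiment. The number of sites enters the model as an exponent, so a wrong value distorts the fitted constants even when the curve looks excellent.

Taking 118/30 as four is insufficient. Gel filtration senses hydrodynamic size in a diluted sample, and a 180 kDa hexamer that is compact or dissociating can emerge at this position. Nor does the structure confirm the count, since isolates differing by one cysteine can assemble differently.

Align the two sequences, and look for disulfide-linked chains by SDS-PAGE with and without reductant. If they occur, compare native masses with and without DTT. Collect native mass spectra in volatile buffer at several concentrations spanning 0.5 µM, with and without effector, and cross-check the dilute end by mass photometry in assay buffer.

If one species persists, divide its mass by 30 kDa and fix the site number accordingly. If the proportions shift with concentration or effector, the model must include association. With column data alone, label the fitted constants provisional.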